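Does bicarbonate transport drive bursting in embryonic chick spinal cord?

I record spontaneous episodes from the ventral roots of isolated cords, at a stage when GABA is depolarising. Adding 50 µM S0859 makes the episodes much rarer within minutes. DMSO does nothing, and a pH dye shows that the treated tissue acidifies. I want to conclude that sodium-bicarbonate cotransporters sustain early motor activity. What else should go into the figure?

First check whether your neurons still respond to a GABA-A agonist in the drug. At 50 µM, S0859 can eliminate postsynaptic GABA-A responses within minutes while leaving glutamatergic currents intact. Losing depolarising GABA could quieten your cord. DMSO does not control for this, and acidification can happen alongside it.

Puff 30 µM isoguvacine in tetrodotoxin before, during and after your usual exposure. Record whole-cell currents at several voltages with defined chloride and strong pH buffering, then fit I = g(V − E_GABA). Changed anion gradients mainly move E_GABA, whereas receptor inhibition lowers g. Compare the blocked fraction, 1 − g_drug/g_baseline, with rundown in vehicle. The evidence for this action is thin and comes from hippocampal cultures, so you need your own measurement in chick.

If g drops, match that drop with gabazine and count episodes again. Similar slowing means receptor inhibition could explain your finding. Credit the transporters only if an independent manipulation, such as knockdown verified by pH recovery, reduces bursting with GABA-A conductance preserved. Meanwhile, your legend should say that the two actions remain undistinguished.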